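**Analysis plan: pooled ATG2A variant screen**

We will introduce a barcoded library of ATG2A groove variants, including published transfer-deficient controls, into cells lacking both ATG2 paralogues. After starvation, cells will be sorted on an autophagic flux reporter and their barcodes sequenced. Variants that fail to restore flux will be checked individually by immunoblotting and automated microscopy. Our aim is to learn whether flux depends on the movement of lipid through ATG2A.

Well-expressed, correctly localised variants that fail to rescue will initially be classed as defective in a function beyond targeting. Sorting cannot distinguish lost transfer from lost tethering, and imaging may show a protein on one membrane that never captures another. Agreement among barcodes does not separate these explanations.

The published controls will be treated likewise. Some such mutants reportedly tether poorly, although this rests on a single unquantified in vitro observation of unknown relevance to cells.

For each variant used in a mechanistic claim, we will proceed as follows.

1. We will compare purified variant and wild type for recruitment of fluorescent liposomes to bead-bound membranes. A dilution series will expose defects hidden at saturation, and a sample without protein will define background.
2. We will measure transfer using identical lipids, vesicle sizes and partners. This readout cannot stand alone, because weak tethering also lowers it.
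3. We will count a variant as supporting a transfer requirement only if it retains tethering while losing transfer and rescue. Variants with reduced or unmeasured tethering will be reported as unresolved.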